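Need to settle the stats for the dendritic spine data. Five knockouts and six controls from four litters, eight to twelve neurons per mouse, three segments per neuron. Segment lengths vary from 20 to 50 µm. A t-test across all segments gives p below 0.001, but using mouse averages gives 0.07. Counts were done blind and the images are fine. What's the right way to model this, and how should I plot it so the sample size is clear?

Use a mixed model on the segment counts, with neurons nested within mice. Genotype varies between animals, so your sample size is five versus six. The segment t-test treats roughly 330 correlated measurements as independent and should be dropped. The mouse-average test is valid, and with a design this balanced, expect the model to land near 0.07 too.

I'd fit a negative binomial model with log length as an offset, which handles the unequal segments. In R with glmmTMB, that is count ~ genotype + litter + offset(log(length)) + (1 | mouse/neuron), with family = nbinom2. Litter goes in as a fixed effect because four levels are too few to estimate a variance well. Check residuals with DHARMa, and use Poisson if there is no overdispersion. The exponentiated genotype coefficient is the ratio of spine densities. Default Wald p-values are optimistic with eleven mice, so use a parametric bootstrap.

A simpler, equally defensible option is to calculate each neuron's density as total spines over total length, then fit density ~ genotype + litter + (1 | mouse) in lmerTest with Kenward-Roger degrees of freedom. Choose that if densities look roughly normal and you'd rather avoid bootstrapping. Decide before running either, and report the mouse-average result alongside it.

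For the figure, make a SuperPlot of spines per 10 µm. Show neurons as small pale dots clustered by mouse, overlay each mouse's mean as a large symbol shaped by litter, and draw group means with 95% confidence intervals based on the mice. Give mouse, neuron and segment numbers in the legend, stating that n is mice.

Report the effect size and its interval. If that includes zero difference, the result is inconclusive, and an independent cohort with its size fixed in advance will help far more than extra neurons.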